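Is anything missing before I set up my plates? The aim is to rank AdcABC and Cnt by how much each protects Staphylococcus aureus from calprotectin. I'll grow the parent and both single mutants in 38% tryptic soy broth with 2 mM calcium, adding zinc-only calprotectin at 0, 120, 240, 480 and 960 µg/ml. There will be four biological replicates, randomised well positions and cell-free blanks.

You are ranking two routes of unequal selectivity under a challenge that has been trimmed to one nutrient. Such trimming needn't affect both evenly, since the less selective route may be exposed to interference from whatever is now left over.

Cnt is that route, because its metallophore, staphylopine, binds several metals. Your protein leaves manganese and iron in circulation, which probably reduces Cnt's zinc delivery and transfers work to AdcA. Expect the cnt mutant to be sensitive with either this variant or native protein, whereas the adcA mutant may be sensitive only with the variant. You could report that both systems are needed when Cnt alone would suffice against real calprotectin. How large the distortion would be across your doses is unknown.

Replace the variant with wild-type protein before you start, since the two test different metal environments. Fix added manganese and zinc at 1 µM each, and confirm that your top dose strongly inhibits the parent. With R as each strain's blank-subtracted density with protein divided by that without, rank the importers by 1 − R(mutant)/R(parent) at each dose of wild-type calprotectin.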